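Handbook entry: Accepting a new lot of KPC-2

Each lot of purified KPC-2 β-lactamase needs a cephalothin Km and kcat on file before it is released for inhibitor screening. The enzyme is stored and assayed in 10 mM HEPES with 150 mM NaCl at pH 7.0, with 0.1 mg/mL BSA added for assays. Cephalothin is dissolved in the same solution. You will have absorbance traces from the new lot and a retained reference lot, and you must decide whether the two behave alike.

1. Read the buffer recipe first. Phosphate competitively inhibits KPC-2 with a Ki near 7 mM, so the customary 50 mM raises Km severalfold without spoiling the fit. Our enzyme, substrate and assay solutions contain no phosphate, and 10 mM HEPES is far below its own Ki. Proceed without a correction or a buffer concentration series.
2. Run both lots on the same day with one batch of buffer, because temperature and salt both affect rates.
3. Measure triplicate initial rates at about eight cephalothin concentrations spanning Km. You need points on both sides to separate Km from Vmax.
4. Subtract enzyme-free blanks, so that background drift is not counted as turnover.
5. Fit v = Vmax[S]/(Km + [S]) by nonlinear regression, and divide Vmax by the enzyme concentration to obtain kcat.
6. Release the lot if both constants agree with the reference within normal assay variation. Record the buffer, salt, pH and temperature, since later comparisons are only meaningful under matching conditions.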